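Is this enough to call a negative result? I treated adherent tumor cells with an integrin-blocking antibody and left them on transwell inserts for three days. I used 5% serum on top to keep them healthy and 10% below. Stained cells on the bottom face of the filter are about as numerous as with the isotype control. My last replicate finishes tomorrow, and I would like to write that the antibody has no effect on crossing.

Three days with serum on top and an antibody that weakens adhesion is a combination that favors cells falling off after they cross. Your filters could match even if many more treated cells went through. Tomorrow, count cells on each well floor and viable cells in the pelleted lower medium, too. Convert filter and floor counts to totals by multiplying cells per field by the number of fields that would cover that surface. Compare filter, floor, and floating cells added together. Your earlier replicates show only that similar numbers remained attached.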